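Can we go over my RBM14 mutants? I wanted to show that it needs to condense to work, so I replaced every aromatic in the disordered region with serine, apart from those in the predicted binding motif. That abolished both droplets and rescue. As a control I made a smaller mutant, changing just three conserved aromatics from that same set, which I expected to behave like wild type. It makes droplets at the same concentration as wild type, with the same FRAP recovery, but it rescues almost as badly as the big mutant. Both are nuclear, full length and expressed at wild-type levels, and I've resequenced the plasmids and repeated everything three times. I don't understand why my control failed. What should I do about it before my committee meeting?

Your control has probably revealed that those three aromatics do something RBM14 needs beyond making droplets. Sparing a binding motif doesn't guarantee function, because aromatics outside it can have other jobs. Because the big mutant lacks those three too, its failure to rescue can't yet be attributed to lost condensation. Condensation may still be necessary, but these mutants don't establish that.

My best bet is that you've disrupted a partner contact outside the predicted motif. Alternatively, the mutant condenses normally but recruits the wrong RNAs or misses its usual nuclear sites, neither of which threshold or FRAP measurements would show.

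I'd work in this order:

1. Restore the three aromatics in the big mutant. Alongside it, change only the most abundant aromatic type (tyrosine in RBM14) to serine, keeping those three and the motif. Aim for the smallest change that stops droplets, since each extra substitution risks breaking something else. If either rescues without droplets, detectable condensation is dispensable in your assay, even though the big mutant fails. If droplets and rescue both remain lost, your hypothesis survives but is unproven. If droplets return, remove aromatics elsewhere, one type at a time, before interpreting it.
2. While cloning, compare wild type and the triple mutant by co-IP with the partners most relevant to your readout, with and without RNase. A lost interaction gives you a candidate mechanism. If known partners bind normally, move to IP mass spectrometry or proximity labeling.
3. Image both alongside NEAT1 FISH or NONO staining to check paraspeckle targeting. This matters especially if your droplet data come from purified protein.
4. Make the three single mutants, plus a triple mutant at other, poorly conserved aromatics. These locate the important residues and supply the control you originally wanted.
5. If the constructs from step 1 neither condense nor rescue, fuse on an unrelated condensing region, such as the FUS low-complexity domain. Recovering both would support a role for condensation, particularly if a noncondensing version of that fusion fails.

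For the committee, show droplets, expression and rescue for all three proteins on one slide, and present the triple as a separation-of-function mutant. You can say that three conserved aromatics are needed for full rescue but dispensable for droplet formation. You don't need more repeats, and having step 1 under way would be plenty.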